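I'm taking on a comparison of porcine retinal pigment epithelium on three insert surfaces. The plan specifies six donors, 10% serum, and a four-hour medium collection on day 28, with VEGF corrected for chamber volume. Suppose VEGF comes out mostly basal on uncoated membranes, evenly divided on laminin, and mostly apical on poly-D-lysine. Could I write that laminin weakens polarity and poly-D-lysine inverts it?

That sentence assumes my treatment acts only on the cells. Yet it also lines one of the routes by which I learn about them. When a treatment can touch both the subject and the measurement, a changed reading doesn't tell me which it affected. A single early sample adds the risk of missing whatever develops slowly.

Basal VEGF has to get past the laminin or poly-D-lysine, and some may stay there. Basal predominance may also rely on gradual removal of apical VEGF. I can't claim either mechanism, as neither has been tested. What is known is that these cells can give even four-hour readings on laminin and mostly apical ones on poly-D-lysine while BEST1 remains properly basolateral on every surface. I could report where VEGF accumulated, but calling it lost polarity might condemn two sound coatings.

To rank polarity I need to quantify the membrane marker itself. I'll fix the same inserts in 4% paraformaldehyde for 30 minutes, take them through sucrose, and stain BEST1 in 10 µm frozen cross-sections. My index will be basolateral intensity per area divided by apical intensity per area. If it exceeds one on the coatings, I'll report those cells as correctly polarized. The ranking will follow the mean index across the six donors, with differences inside donor variation called ties and VEGF presented only as supporting data.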